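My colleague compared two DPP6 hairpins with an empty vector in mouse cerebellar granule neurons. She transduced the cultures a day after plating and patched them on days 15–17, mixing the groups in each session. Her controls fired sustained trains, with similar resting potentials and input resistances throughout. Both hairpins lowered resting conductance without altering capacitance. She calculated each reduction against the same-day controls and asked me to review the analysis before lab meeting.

Her analysis is appropriate. A comparison like this understates the effect when granule neurons are recorded at about 8–10 days in vitro, because they are still changing electrically and the knockdown phenotype is not fully developed. Matching controls by day cannot repair that. She recorded on days 15–17, however, and her controls were steady and fired well, so the concern does not apply. She should calculate G = ΔI/ΔV from small steps near rest, as usual, and present each hairpin's difference from control with its uncertainty. No change of schedule is needed.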